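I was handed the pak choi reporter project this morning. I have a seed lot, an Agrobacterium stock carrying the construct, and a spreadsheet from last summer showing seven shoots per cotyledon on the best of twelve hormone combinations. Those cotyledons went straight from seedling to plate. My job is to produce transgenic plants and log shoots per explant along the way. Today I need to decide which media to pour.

None of those cotyledons met Agrobacterium. In Chinese cabbage, infection roughly halves regeneration and raises the NAA requirement, so I will retest NAA upward on inoculated explants at fixed cytokinin.

I will also pour germination plates with 50 µM tenoxicam. Cabbage seedlings raised on it give about a third more shoots after infection, whereas later dosing does not help. The evidence is slim and may not carry over to pak choi, so I will test germination, co-cultivation and shoot induction separately against solvent, comparing shoots per explant after four weeks.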